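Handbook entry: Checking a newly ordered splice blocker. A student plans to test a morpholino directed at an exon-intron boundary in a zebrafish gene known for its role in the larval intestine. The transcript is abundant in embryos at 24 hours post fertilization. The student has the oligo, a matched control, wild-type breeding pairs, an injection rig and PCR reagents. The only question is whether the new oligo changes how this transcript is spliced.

Inject eggs and run RT-PCR. Delivery needs more thought when knockdown is wanted in the gut after about 5 days, as injected oligo wears off. For that job, soaking 6-day larvae in 20 µM ordinary morpholino for 24 hours before and during a short challenge gives useful partial knockdown. Here the transcript is already present in day-old embryos, and splicing is the only readout, so nothing has to reach a larval gut.

1. Choose primers in exons on either side of the targeted exon, and work out the product sizes for normal splicing, exon skipping and intron retention. This tells you which bands to look for. Add a housekeeping primer pair.
2. Inject the morpholino into the yolk at the one- to two-cell stage, using the lab's usual dose series and a calibrated drop. Early injection distributes it through the embryo.
3. Inject siblings with equal amounts of control oligo and leave others uninjected. These groups reveal any effects of oligo exposure or of the needle.
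4. Raise all groups together to 24 hours and remove dead embryos. At this stage the transcript is plentiful and the oligo is still active.
5. Extract RNA from replicate pools of each group and treat it with DNase, because genomic DNA can mimic a retained intron.
6. Make cDNA from equal amounts of RNA. Include reactions without reverse transcriptase to expose any remaining DNA.
7. Amplify, include a no-template control, and run the products side by side on a gel. Look for a new band or for loss of the normal band relative to the housekeeping product, since mis-spliced RNA may be degraded.
8. Sequence any new product, because a cryptic splice site can give an unexpected transcript.

These steps answer the student's question in full. Set up the breeding pairs tonight and inject in the morning.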